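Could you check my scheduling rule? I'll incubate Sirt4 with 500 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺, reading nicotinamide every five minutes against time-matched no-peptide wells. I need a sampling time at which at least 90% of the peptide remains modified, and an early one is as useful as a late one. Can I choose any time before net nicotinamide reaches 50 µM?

Most people would worry about spontaneous NAD⁺ breakdown, but your time-matched wells cover that. The subtler issue is that one total stands in for one reaction, and will overstate it if a side process escapes the blank.

That does happen here. HMG peptide itself prompts Sirt4 to hydrolyse NAD⁺, so only about 40% of net nicotinamide corresponds to deacylation, unlike the near 1:1 with acetyl peptide. A reported yield would be roughly 2.5-fold high.

You, however, need only a ceiling. Every deacylation releases one nicotinamide, so less than 50 µM nicotinamide means less than 50 µM product, and extra hydrolysis merely widens your margin. Keep your rule, and pick any convenient time below that threshold. At least 450 µM peptide will still be modified.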